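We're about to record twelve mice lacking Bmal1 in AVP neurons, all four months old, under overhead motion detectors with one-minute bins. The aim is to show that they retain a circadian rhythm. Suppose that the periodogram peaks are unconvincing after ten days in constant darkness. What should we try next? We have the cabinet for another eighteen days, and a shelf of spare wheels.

Reaching for those wheels would change the readout and the elapsed time together. A borderline rhythm can be sensitive to either, so a later measurement by a new method can't simply confirm an earlier one. Your wheel records would cover days 11–28, and if they showed nothing, you might dismiss a real motion rhythm as noise.

That timing is especially awkward for this line. Most animals stay weakly rhythmic in the home cage, but when housed with wheels, most can lose their running rhythm around days 10–20 of darkness. It isn't established that wheels cause this, and a midway transfer is untested. Other labs' results are also mixed, so you'll need to check in your own mice.

I would leave the twelve under their detectors for the full four weeks. If you want to try wheels, give them to a parallel group from the start, and record its motion too. Run chi-square periodograms on each animal's first and last ten days, and locate any loss on the actograms. Make sure that controls pass in both windows and that mutants with wheels are still running enough to score. Report the fraction rhythmic separately for each assay and window.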